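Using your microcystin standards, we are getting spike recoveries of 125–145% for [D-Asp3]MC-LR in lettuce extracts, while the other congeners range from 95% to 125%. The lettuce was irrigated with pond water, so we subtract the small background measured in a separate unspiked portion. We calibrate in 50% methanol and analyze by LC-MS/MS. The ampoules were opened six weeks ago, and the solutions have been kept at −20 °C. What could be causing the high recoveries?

The likeliest cause is ion enhancement from the lettuce, which calibration in 50% methanol won't correct. Spike a finished extract and compare the increase with the same concentration in solvent. If it still reads 125–145%, use matrix-matched calibration or standard addition, or try a fivefold dilution if sensitivity allows.

If it reads near 100%, check your solutions. Six weeks at −20 °C is normally fine, but adsorption can weaken calibrators and evaporation can concentrate a separate spiking solution. Compare both with a fresh dilution in glass, ideally from an unopened ampoule.

Uneven background matters only if it approaches the spike level, in which case split one homogenate and spike at five times background or more.

If the bias remains, send us the lot number and chromatograms so we can investigate.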